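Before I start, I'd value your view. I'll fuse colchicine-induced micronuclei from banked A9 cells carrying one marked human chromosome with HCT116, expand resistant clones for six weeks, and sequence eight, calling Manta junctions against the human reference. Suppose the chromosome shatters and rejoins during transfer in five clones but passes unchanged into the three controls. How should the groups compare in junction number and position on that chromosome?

The five shattered clones should have many more junctions on that chromosome, roughly tens each and possibly over a hundred, while the three controls should have few or none beyond a shared background. The extra junctions should cluster within whatever was shattered, whether one region, an arm or the whole chromosome, at different positions in each independent clone.

That follows because each micronucleus breaks separately and its fragments rejoin in nearly random order and orientation. I'd expect a mixture of deletion-like, duplication-like and both inversion-type joins, with copy number stepping between two levels wherever fragments of the transferred copy were lost.

I do wonder about junctions already present in the A9 donor or HCT116, since Manta will report any difference from the reference, however old. But could those create this contrast? All eight clones get the same donor chromosome and recipient background, so established variants should turn up at identical coordinates in both groups, except where a fragment has been lost. A rare subclonal variant, or one acquired during six weeks of growth, might add an occasional private call, but that is just as likely in a control and falls well short of dozens of clustered joins. Your three unchanged clones already show you the inherited background.

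So I'd go ahead. Once the shared calls are set aside, you should see a dense, distinct set of junctions in each of the five and close to none in the three.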